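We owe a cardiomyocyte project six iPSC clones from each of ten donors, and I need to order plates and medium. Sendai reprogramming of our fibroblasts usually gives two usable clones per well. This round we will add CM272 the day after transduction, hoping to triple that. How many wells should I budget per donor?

Clones arise only from cells that keep making reprogramming factors, so roughly:

Clones = cells seeded × fraction retaining active vector × conversion probability.

CM272 raises the last term, which explains its benefit with lentivirus or episomal plasmids. But it also induces interferon genes, which probably suppress Sendai RNA replication. If retention reaches zero, the product is zero however many wells you seed. Evidence is limited, but allow for total failure.

Omit CM272 and budget 6 ÷ 2 = 3 wells per donor, plus spares. To keep the drug, switch to episomal plasmids and measure that yield first.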